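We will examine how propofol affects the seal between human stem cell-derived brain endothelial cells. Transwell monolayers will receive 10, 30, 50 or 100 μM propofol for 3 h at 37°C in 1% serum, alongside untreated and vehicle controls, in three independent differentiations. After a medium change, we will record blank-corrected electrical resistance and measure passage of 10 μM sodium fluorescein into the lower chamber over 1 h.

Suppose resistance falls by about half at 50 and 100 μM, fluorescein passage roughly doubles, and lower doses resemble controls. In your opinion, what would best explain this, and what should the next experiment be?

Your cells spend three hours with a lipophilic drug that enters their membranes within minutes, with little serum protein to bind it. They then go through a medium change and an hour in fluorescein while the drug washes out. Cooling and fluid movement during that change can lower resistance, but the controls and lower doses experience the same handling, so it would not explain a drop confined to the higher doses. Any recovery during washout would make you underestimate the effect.

The more serious alternative is that some cells die and leave holes. In a tight monolayer, losing even a percent or so of the area could matter, and both readouts would respond. However, three hours at 50 to 100 μM is a fairly mild exposure for outright killing, which generally takes higher concentrations or longer times. I would also expect a toxic effect to worsen markedly between 50 and 100 μM, with resistance heading towards blank. You instead have a similar, partial change at both doses, with much of the barrier retained. That makes death the less likely explanation, although these measurements don't strictly exclude it.

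The best reading is that propofol loosens the tight junctions between living cells, with a threshold between 30 and 50 μM under your conditions. A doubling of ionic conductance alongside a doubling of fluorescein passage is what a more open paracellular route should give, and altered fluorescein transport through cells would not account for the resistance.

Next, I would examine the junctions directly after vehicle, 30, 50 and 100 μM propofol. Stain for occludin, claudin-5 and ZO-1, quantify their continuity at cell borders, and blot for them to distinguish redistribution from loss. Include nuclear counts and a dead-cell dye on those filters, and follow resistance in sister filters for 24 to 48 hours. I would expect interrupted junctional staining in a still-confluent, viable sheet.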